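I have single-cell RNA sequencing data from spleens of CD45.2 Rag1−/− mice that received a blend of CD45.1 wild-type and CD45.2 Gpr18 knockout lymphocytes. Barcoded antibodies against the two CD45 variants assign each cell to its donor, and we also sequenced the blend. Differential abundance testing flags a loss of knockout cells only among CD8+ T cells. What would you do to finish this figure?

I would first repeat the transfer, adding recipients of wild-type CD45.2 littermate cells and the same competitors, matched for host, sex, dose and day. Your test treats the input proportions as neutral, yet normal CD45.1 CD8+ cells can win by two- to tenfold here while CD4+ and B cells tie. Sequencing cannot remove that bias, and it is too sparsely characterized for a standard adjustment.

Plot each mouse's log2 fold change from input in the CD8+ CD45.2/CD45.1 ratio. Attribute only the difference between knockout and control means to Gpr18, and show its confidence interval.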